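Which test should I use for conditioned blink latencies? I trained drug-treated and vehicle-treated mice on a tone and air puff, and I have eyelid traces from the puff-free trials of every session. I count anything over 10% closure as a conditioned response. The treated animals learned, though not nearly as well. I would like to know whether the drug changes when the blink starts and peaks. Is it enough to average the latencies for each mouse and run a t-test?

That test could find a difference even if the drug leaves timing alone. A 10% criterion also picks up little spontaneous movements at arbitrary times. Your treated mice make fewer real responses, so those movements weigh more heavily in their averages.

Keep the individual trials with quiet baselines, and draw a scatterplot of amplitude versus latency for each treatment. Learned blinks should be large and peak near the expected puff, while spontaneous ones form a low band across the window.

The most important step is to put trial amplitude in your primary model, run separately for onset and peak:

`latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Don't center amplitude within mouse or treatment, since that leaves the size difference between groups uncorrected. Use a spline if the trend curves, and distrust the fit if the groups barely share any amplitudes.

Then refit without amplitude, and again with a cutoff above the low band, picked with treatment labels hidden. An effect that survives among large, similarly sized blinks supports altered timing. One that disappears may just be weak learning. Report all the fits, because adjusting can also absorb a real drug effect.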